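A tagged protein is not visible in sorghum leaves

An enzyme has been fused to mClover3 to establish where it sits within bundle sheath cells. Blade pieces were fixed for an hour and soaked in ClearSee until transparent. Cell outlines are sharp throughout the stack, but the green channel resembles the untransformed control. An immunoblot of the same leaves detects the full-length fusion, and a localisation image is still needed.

Fluorescent proteins differ in how much fixation they need to withstand ClearSee, so an hour may have been too little. In rice, 1.5 hours serves for mKOκ, tdTomato and mTurquoise2, whereas mClover3 requires prior scraping and three hours. Try two or three razor strokes on the upper surface, followed by three hours in fresh 4% formaldehyde with 0.1% Silwet L-77 under cycled vacuum. Avoid retagging with mNeonGreen, which neither scraping nor overnight fixation adequately protects in rice. Sorghum needs its own validation, so compare live scraped, freshly fixed and cleared pieces at equal depth and settings.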